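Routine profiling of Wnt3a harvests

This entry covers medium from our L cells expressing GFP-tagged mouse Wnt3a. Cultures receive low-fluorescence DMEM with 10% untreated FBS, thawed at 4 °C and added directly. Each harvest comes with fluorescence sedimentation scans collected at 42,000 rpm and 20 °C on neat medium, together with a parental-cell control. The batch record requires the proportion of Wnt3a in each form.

The serum goes from a cold thaw straight into the medium. Inactivation at 56 °C would compromise afamin complex formation and lower the 7 S peak, but these cultures involve no such treatment. Use the standard analysis, with no heating comparison or afamin supplement.

1. Fit c(s) and convert to s20,w with the medium's measured viscosity and density, so that positions can be compared between batches.
2. Exclude the 4.2 S peak shared with the parental control, because it is albumin-associated fluorescence.
3. Label the peak near 7.0 S as Wnt3a–afamin and the one near 9.6 S as probable trimer. Group the latter with faster species as high-molecular-weight material. Leave the larger masses unassigned, because those peaks move on dilution.
4. Record fractional areas, since heights understate broad distributions. Roughly a third in the complex and half in large assemblies is ordinary, with almost no monomer.
5. Release the batch after the usual reporter assay. Large assemblies appear to retain activity, so their presence alone is no reason for rejection.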